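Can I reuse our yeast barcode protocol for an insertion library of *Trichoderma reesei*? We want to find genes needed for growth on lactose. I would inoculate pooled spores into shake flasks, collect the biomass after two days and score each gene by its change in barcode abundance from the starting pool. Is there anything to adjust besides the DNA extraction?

Your biomass will be mycelium. Liquid suits yeast, but in the related *T. atroviride*, liquid-grown mycelium gives replicate correlations near 0.1 for scores against the starting pool, while fresh conidia from agar give roughly 0.6. Whether *T. reesei* shares this gap is an open question, and scoring against a control medium might narrow it.

Run lactose and glucose in triplicate in both formats, using one spore pool and identically prepared starting samples. Compare replicate correlation, scatter and depletion of known mutants on lactose-versus-glucose scores. If agar clearly wins, screen on plates and sequence the new conidia.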